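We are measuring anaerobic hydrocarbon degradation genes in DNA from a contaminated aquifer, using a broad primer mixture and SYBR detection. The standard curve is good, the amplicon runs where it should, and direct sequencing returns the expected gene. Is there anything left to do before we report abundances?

Yes, you need to establish how much of that signal belongs to your gene. Broad mixtures can amplify unrelated DNA, which SYBR also counts. Many rare products of similar length can sit behind one band and one clean Sanger read, leaving your abundances too high.

Assay uncontaminated water from the same aquifer, and do not interpret values near it as enrichment. Then deep-sequence high, low and background products, using adapter-tagged versions of all the primers in unchanged proportions.

Cluster the merged, filtered reads at about 97% identity and search a general nucleotide database. Screen at 70% identity and coverage to a known target, confirming candidates through their annotations and a tree with references and a related outgroup.

Multiply each count by its sample's fraction of target reads, first excluding and then including unresolved reads as target. This tests how robust your conclusion is, although it is not a validated correction. A low fraction, or a lost difference from background, calls for primers redesigned around confirmed local sequences. Meanwhile, describe your values as apparent and potentially inflated.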